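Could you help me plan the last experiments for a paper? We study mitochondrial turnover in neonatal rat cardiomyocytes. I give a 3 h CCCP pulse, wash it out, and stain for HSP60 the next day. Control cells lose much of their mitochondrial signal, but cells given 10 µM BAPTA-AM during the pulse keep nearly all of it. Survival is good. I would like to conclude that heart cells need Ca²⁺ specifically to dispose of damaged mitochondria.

Mitochondrial staining disappears when damaged organelles are marked and then digested by the general autophagy machinery. BAPTA-AM can stall that machinery at 10 µM, even in healthy-looking cells, so your result does not yet show a mitophagy-specific need for Ca²⁺.

Settle the dose first. Load cardiomyocytes with vehicle or 2.5, 5 or 10 µM chelator exactly as before, with and without CCCP. Give one of each pair of wells 200 nM bafilomycin A1 for about 2 h, blot for LC3, and normalize for loading. Flux is LC3-II with bafilomycin minus LC3-II without it.

Repeat the HSP60 staining at a dose whose flux stays near vehicle, even if the phenotype is milder. If mitochondria persist only where flux falls, chelation cannot support your claim.

In Parkin-expressing RPE1 cells, 5 µM can inhibit clearance without detectably impairing flux, but that guidance rests on one cell line, so let your own blots decide. Then seek genetic support by silencing the mitochondrial Ca²⁺ uniporter or all three IP3 receptors together.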